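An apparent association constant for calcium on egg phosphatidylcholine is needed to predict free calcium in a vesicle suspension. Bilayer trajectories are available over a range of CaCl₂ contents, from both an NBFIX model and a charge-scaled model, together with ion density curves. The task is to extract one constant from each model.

Density curves arise from coordinated and hydrated ions sharing the same depths. NBFIX suppresses coordination, so similar curves can hide very different constants. Occupancy must therefore come from contacts.

Define b as the mean number of distinct ions within 0.325 nm of any phosphate or carbonyl oxygen, per lipid. Binding depletes the solution, so take c = 55.5 M × ions/waters far from the membrane. At low occupancy b ≈ Kc, making K the initial slope of b against c.

For phosphatidylserine, add carboxylate oxygens, and do not presume NBFIX gives the smaller K.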